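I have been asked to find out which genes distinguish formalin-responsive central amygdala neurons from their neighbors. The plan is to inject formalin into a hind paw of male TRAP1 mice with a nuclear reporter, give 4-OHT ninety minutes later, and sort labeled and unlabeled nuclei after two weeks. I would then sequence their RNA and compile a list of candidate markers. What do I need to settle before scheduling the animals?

My marker list will describe whichever cells get tagged, so the 4-OHT delay comes first. Ninety minutes suits peak Fos, but in these mice paw saline alone raises labeling at two hours, and shorter delays probably share the problem. I would risk sequencing neurons that respond to any injection and calling their genes formalin markers. Subtracting a saline count would not remove those nuclei from my tube.

At five hours, saline labeling is near the unstimulated baseline and formalin labeling is still well above it. That is the contrast I need for sorting. Whether early and late dosing capture different formalin-activated neurons is not established, so I will state the delay when I describe the population.

I will habituate the mice to the injection posture for five days and inject without anesthesia. I will make 4-OHT fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and give 50 mg/kg intraperitoneally. A saline group will follow the same schedule, and each mouse will be one replicate.

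I am booking paw injections for 8:00 and 4-OHT for 13:00.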